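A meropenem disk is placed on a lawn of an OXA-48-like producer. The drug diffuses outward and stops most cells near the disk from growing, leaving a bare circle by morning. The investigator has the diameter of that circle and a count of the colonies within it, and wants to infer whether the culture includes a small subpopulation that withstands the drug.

A survivor becomes visible after roughly t = L + d × log₂(N), where L is its lag, d its doubling time and N the cells in a visible colony. Drug stress can lengthen L and d, pushing t beyond 20 hours. An overnight zero therefore means undetermined. Reincubate, and call the screen negative only if the zone remains bare at 40 hours.

Waiting also permits drug decay, so incubate a susceptible control and a meropenem–avibactam disk equally long. Clear zones in both argue against decay alone. Forty hours is provisional, so verify calls by population analysis profiling.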